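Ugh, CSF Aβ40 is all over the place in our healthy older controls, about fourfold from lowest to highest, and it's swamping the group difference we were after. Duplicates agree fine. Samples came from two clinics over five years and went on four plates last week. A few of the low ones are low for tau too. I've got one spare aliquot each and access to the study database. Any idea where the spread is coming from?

Most likely it's real biology. Fourfold is plausible in healthy people, who differ in CSF turnover and protein production, and low tau in the same samples fits that. Larger ventricles may also dilute both proteins, so if the database has MRI volumes, check whether Aβ40 falls with ventricular volume adjusted for head size.

Next come clinic handling, since Aβ sticks to tubes during transfers and in small aliquots, then plate effects, which duplicates won't reveal. Plot log Aβ40 against tau, clinic, plate and collection date. Tracking tau suggests biology, while a clinic or date step in Aβ alone suggests handling, so check the tube records. If plates differ, rerun about four spares from each together and save the rest.

If your outcome is Aβ42, use Aβ42/40. If it's another protein, try Aβ40 as a covariate. If it's Aβ40 itself, adjust for age, clinic and plate, checking that your groups overlap on them, and accept wider intervals.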